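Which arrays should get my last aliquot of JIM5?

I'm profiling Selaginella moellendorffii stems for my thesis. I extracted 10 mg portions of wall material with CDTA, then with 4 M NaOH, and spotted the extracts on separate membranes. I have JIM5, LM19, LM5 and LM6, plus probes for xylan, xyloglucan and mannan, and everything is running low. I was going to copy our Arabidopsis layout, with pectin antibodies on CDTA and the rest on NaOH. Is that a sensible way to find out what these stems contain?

Best answer: Give it to the NaOH membranes. In Selaginella, CDTA releases little of the homogalacturonan, galactan or arabinan signal. Most comes out in alkali, for reasons nobody has established, so your layout could leave you reporting that the stems have hardly any pectin.

People tend to skip JIM5 here because it prefers partially methyl-esterified homogalacturonan and alkali strips esters. In practice, it can still recognize homogalacturonan extracted with 4 M NaOH. I would work in this order.

1. Probe NaOH with all four pectin antibodies. This matters more than anything below. Keep LM19 beside JIM5, because JIM5's performance after alkali varies between labs and LM19 recognizes the unesterified polymer.
2. Run your three hemicellulose probes on NaOH only. That saving is safe in spikemoss. If you move to untested material, pilot the whole panel on both extracts first.
3. Spend leftover pectin antibody on CDTA to establish the pattern in your stems. The evidence is semi-quantitative and covers few species.
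4. Wherever you have both readings, choose unsaturated spots corresponding to the same starting wall mass and calculate alkali share = NaOH / (CDTA + NaOH). Abandon an extract only when it consistently contributes next to nothing. The share describes signal and cannot be converted to polymer mass. Nor can NaOH spots tell you how esterified the living wall was.
5. Check any surprising signal by pretreating spare membranes with rising doses of the appropriate enzyme, such as pectate lyase for homogalacturonan, alongside buffer alone. Real binding should fade.
6. If pectin still looks low, measure sugars in the original walls, each extract and the final pellet before saying so. Much of the wall can resist both solvents, and extending each extraction to a full day won't solve that. Immunolabeling stem sections can show pectin that never dissolved.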